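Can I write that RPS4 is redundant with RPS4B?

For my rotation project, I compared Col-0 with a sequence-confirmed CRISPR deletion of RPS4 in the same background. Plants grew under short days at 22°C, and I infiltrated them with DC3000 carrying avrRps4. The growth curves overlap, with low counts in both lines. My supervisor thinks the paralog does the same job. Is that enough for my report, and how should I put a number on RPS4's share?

So far, you can only write that RPS4 was not detectably required in Col-0 at 22°C. Overlapping curves neither identify a backup nor show that it always works. The same knockout can become fully susceptible at just 24°C while wild type stays resistant. Part of the cover in cooler air comes from SNC1, a temperature-sensitive resistance gene particular to Columbia.

Here is what I would do.

1. Raise and infect one batch at 24°C and another at 22°C. This is the change that matters most. Stay well below 28°C, which disables resistance in wild type as well.

2. Record the temperature at rosette level. Give both batches eight-hour days, 70% humidity and the same light intensity, within 90–140 µmol photons/m²/s.

3. At four weeks, infiltrate each line with the avrRps4 strain and, separately, an empty-vector strain at 5×10⁴ CFU/mL. Plate samples on days 0, 2 and 4.

4. For each line, temperature and sampling day, calculate protection = mean log10(empty-vector count) − mean log10(avrRps4 count). The number you want is Col-0 protection minus deletion-line protection, which is the part that nothing else replaces.

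5. Look at the components. If both lines are equally well protected, try slightly warmer. If Col-0 is unprotected, the plants were too hot or the assay failed. If the empty-vector strain grows poorly in the mutant, its basal defense is elevated.

6. To name the backup, compare Col-0, rps4, the candidate's knockout and the double mutant at both temperatures. RPS4B is a fair candidate, but include SNC1. Expect its loss to remove only some of the resistance at 22°C, and don't take that as proof that it recognizes AvrRps4 directly.

This narrow window is not a universal finding, as other groups have had mixed outcomes. Reproduce it independently in your own chambers, and attach the temperature and accession to every number.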